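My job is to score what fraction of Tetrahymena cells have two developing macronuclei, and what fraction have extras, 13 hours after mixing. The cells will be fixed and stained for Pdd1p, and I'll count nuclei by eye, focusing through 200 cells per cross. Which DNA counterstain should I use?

DAPI is the everyday choice, but these nuclei contain compartments where its brightness is a poor guide to amount. That matters whenever faint staining is taken to mean scarce material. For unknown reasons, Pdd1p bodies look dim with DAPI although an anti-DNA antibody lights them up, so they probably concentrate DNA while seeming depleted. Judging their contents would call for the antibody and FISH.

However, I'm only counting whole nuclei. The surrounding nucleoplasm still stains, and to my eye a nucleus with dark spots remains one nucleus. The effect can be fully present without changing my tally. I'll counterstain with DAPI as usual, identify developing macronuclei by their size and Pdd1p signal, and record the number in each cell.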